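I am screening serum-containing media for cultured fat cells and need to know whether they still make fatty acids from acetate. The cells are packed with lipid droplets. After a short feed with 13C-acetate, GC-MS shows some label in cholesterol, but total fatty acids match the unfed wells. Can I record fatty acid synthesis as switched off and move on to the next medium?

You cannot conclude that yet. Those droplets hold so much unlabelled fat that active synthesis could barely raise its 13C above natural background. Divide a plausible amount of incorporated tracer carbon by your measured fatty acid carbon. If the result is near the scatter of unfed wells, repeat with [1-14C]acetate, which has negligible background. Transesterify the lipids, isolate the fatty acid esters by thin-layer chromatography, and divide their dpm by the medium's dpm per nmol of acetate, time and cell number. Meanwhile, record the enrichment as below detection.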